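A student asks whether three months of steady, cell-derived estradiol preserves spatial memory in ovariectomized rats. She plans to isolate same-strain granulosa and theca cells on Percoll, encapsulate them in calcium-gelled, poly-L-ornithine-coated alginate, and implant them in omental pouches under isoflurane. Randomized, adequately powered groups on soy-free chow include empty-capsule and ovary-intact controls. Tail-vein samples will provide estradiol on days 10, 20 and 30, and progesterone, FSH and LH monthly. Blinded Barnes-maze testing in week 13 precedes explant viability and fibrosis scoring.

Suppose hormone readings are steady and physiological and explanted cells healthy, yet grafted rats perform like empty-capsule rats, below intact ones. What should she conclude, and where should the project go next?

Before we say that estradiol failed to protect memory, we need to know that the task could detect a loss and that the hormone was there. Intact rats outperforming empty-capsule rats takes care of the first point. Soy-free chow makes masking by dietary estrogens unlikely, and the empty capsules account for the implant surgery and material.

Now let's draw the timeline. Estradiol is measured on days 10, 20 and 30, but the maze comes at roughly day 90. Her steady estradiol readings therefore cover only the first third of the experiment. If output faded in the second month, we could get exactly this behavioral result even if sustained estradiol does protect memory.

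Do the later measurements fill that gap? Healthy explants show survival, but estradiol production requires theca cells to keep supplying androgen and granulosa cells to keep aromatizing it. Cells can stay alive while luteinizing and shifting toward progesterone, so steady progesterone doesn't establish it either. Physiological FSH and LH are more reassuring, since complete graft failure should raise both. However, inhibin also restrains FSH and progesterone contributes to feedback on LH, so a partial fall in estradiol could go unnoticed.

It is tempting to conclude that memory needs cycling hormones, or some other ovarian product. Either is possible, but pursuing them now would build the next project on an exposure we haven't verified.

She should conclude that these grafts did not preserve spatial memory, while the effect of three months of steady estradiol remains unresolved. I am confident the gap matters, though unsure whether output actually fell. The one addition is to measure estradiol through week 13 with an assay sensitive at rat concentrations, using leftover monthly serum if available and a new cohort otherwise. If it fell, the project turns to graft durability, and if it held, comparing steady with cyclic delivery becomes worthwhile.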